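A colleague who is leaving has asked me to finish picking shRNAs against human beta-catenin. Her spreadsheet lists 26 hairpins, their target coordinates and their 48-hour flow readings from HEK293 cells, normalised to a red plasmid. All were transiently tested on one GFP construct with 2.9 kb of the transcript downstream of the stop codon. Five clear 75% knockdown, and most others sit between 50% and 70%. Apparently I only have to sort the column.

Sorting could partly rank position. With 2.9 kb behind GFP, good hairpins can look middling, and distant sites tend to fare worst. I won't discard any yet.

I'll build separate reporters carrying roughly 400–650 bp each, inserted in the sense direction right after the stop codon. Every hairpin gets rerun on the fragment containing its site, with red normalisation and that fragment's own empty-vector and non-targeting controls.

That length is only a working range, so I'll overlap fragments to see whether shared hairpins agree, then check the winners against native beta-catenin mRNA.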